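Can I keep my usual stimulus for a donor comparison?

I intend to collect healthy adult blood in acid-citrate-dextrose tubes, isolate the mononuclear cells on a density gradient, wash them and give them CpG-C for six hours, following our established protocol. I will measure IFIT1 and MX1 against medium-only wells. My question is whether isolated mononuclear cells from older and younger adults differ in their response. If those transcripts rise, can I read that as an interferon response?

Best answer: These transcripts rise because CpG-C activates Toll-like receptor 9 in plasmacytoid dendritic cells, which release type I interferon. That interferon then switches on IFIT1 and MX1 in the surrounding cells.

Trouble arises when people carry this expectation into whole blood. In healthy adult blood anticoagulated with acid-citrate-dextrose and stimulated for six hours, CpG-C induces mainly inflammatory genes, with no evident interferon signature. Labs do not all get the same result there, so anyone stimulating whole blood should first compare it with matched mononuclear cells, including the small-molecule agonist R848 as a positive control.

Your collection tubes are the same, but you isolate and wash the cells before adding anything. CpG-C induces interferon genes in that preparation, whatever explains the behavior of whole blood. Your question also concerns only the isolated cells, so you are making no prediction about blood.

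Use your established protocol, calculate each donor's fold change over medium, and compare the age groups, reading the rise as an interferon response.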